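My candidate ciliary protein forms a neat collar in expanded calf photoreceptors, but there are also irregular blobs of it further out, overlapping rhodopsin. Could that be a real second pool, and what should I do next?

It could be real, but my bet is an artifact. Rhodopsin is so abundant that a little bleed-through or secondary cross-reactivity can look like a second pool, and dense or damaged outer segment material can also trap antibodies.

Start by reimaging the same gel sequentially, with the rhodopsin excitation off and a narrow detection window for your candidate. If the blobs vanish, it was bleed-through. Otherwise, stain three pieces of one gel: candidate without rhodopsin antibody, the full mix without candidate primary, and secondaries alone. Image them with identical settings.

Blobs that need the rhodopsin antibody indicate crosstalk, so use highly cross-adsorbed secondaries and well-separated dyes, such as 488 and 647. Blobs with secondaries alone mean secondary sticking or autofluorescence, which an unstained piece will distinguish. If they need only the candidate stain, try that primary two to four times more dilute, block in 2 to 3% BSA, and lengthen the PBS-Tween washes. Very bright specks that also appear outside the tissue suggest aggregates, so spin the antibodies at about 15,000 g for 10 minutes.

Check outer segment shape against an unexpanded section, too. Blobs confined to swollen or broken ones suggest postmortem damage or underfixation. Keep the eyes cold and process them sooner. If you fixed for only about 15 minutes, compare matched eyecups given 4% PFA for 3 hours, then 2% for 24 hours, keeping the 90-minute denaturation at 95°C. In dog retina, brief fixation leaves outer segments too fragile to expand evenly, even when the cilium looks normal. Calf may differ, so check shape, expansion and brightness under both schedules.

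If the blobs survive, they could still be off-target binding. The best practical test in calf is a second antibody against a different epitope. Add tubulin and an NHS-ester counterstain, since a real pool should have a consistent address, such as the axoneme or the bulge where new discs form. Score a few dozen cells from each of about three animals. If no second antibody exists, fall back on knockout tissue or a tagged protein in mouse.

Keep the collar as your internal positive control throughout, and take a longer exposure as well, because dilution can hide a real but weaker pool. Until an independent reagent confirms the blobs, I would report the collar and call the distal signal unvalidated.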